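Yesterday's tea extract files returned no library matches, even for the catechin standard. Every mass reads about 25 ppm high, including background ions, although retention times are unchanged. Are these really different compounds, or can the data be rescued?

They're almost certainly the same compounds, and the data can probably be rescued. A shift shared by background ions points to stale calibration or a failed lock mass.

- Check the reference signal in yesterday's files. If it was recorded, reprocess copies with lock mass correction enabled and the correct reference value.
- Otherwise, recalibrate using known background ions spanning your mass range, including MS/MS spectra. Correct each file separately if the error drifts.
- Verify with catechin, left out of the calibration. It should fall within 5 ppm of 289.0718 in negative mode or 291.0863 in positive.

If correction fails, search at 35 ppm and confirm hits by retention time and fragments, or reinject. Before running anything else, recalibrate the instrument and check the reference bottle and room temperature.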